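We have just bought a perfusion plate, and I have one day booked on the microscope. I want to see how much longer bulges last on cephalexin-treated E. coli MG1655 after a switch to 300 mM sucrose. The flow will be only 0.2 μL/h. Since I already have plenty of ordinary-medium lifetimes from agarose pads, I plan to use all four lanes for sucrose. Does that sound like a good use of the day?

Give two lanes to a mock switch without sucrose, at the same cephalexin dose and flow. Measure the sucrose effect against those lanes. A rate as low as yours can prolong lifetimes by itself, and can pluck bulges from cells, ending the growth that would burst them. Your pads cannot account for that.

Film every two seconds or faster, leaving time for persistent bulges. Time from a set radius, say 0.2 μm, until rupture, censoring anything carried away or unburst at the end.

Above all, watch where each bulge joins its cell. A visible gap or independent motion counts as detachment, after which bulge and body get separate records. Keep this as an outcome that competes with rupture, because throwing those cases out also skews the answer. For each condition, report the share that detached and the lifetimes with and without them, using bootstrap intervals.

Little evidence exists on how much of the delay detachment causes. In your plate, see whether the oldest bulges' radii level off after they come loose.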